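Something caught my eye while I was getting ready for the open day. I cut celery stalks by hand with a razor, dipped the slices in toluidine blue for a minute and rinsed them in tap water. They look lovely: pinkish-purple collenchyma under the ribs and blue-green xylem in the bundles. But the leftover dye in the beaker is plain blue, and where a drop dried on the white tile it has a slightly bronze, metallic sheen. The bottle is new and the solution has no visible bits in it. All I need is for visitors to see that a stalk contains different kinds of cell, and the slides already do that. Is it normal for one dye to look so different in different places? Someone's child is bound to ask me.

Yes, that's completely normal, and your slides are showing just what they should.

Toluidine blue's colour depends on how closely its molecules are packed. Spread out in water, they look blue. The collenchyma walls are rich in pectin, whose many negative charges gather the dye molecules into stacks, and stacked molecules absorb light differently and look pinkish-purple. This is called metachromasia. In the lignified xylem walls they stay further apart and look blue-green. On the tile, the dye has dried into a solid film that absorbs some colours so strongly that it also reflects them from its surface, giving the bronze sheen.

For a child, you could say, "This dye changes colour when its tiny pieces huddle together. They huddle in the bendy parts of the celery and spread out in the woody water pipes. When they dry in a big heap, they go shiny."

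On the day, keep the slices wet under coverslips and cut a fresh set every few hours, as the colours fade. Bring the tile along too, since it makes a nice extra exhibit.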